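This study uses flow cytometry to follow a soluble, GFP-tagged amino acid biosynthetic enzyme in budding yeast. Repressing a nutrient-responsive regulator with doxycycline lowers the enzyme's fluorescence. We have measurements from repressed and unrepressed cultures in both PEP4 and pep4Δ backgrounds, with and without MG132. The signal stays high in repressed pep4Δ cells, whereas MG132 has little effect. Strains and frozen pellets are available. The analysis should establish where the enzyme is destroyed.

Cytometry totals the fluorescence of each cell, so it cannot distinguish enzyme trapped in the vacuole from enzyme spared in the cytoplasm. Sparing could occur if Pep4 loss changes the nutrient signals that mark the enzyme for destruction. This mechanism is unproven and its frequency unknown. The assignment will therefore rest chiefly on the first two analyses, regardless of the size of the rescue.

1. Location will be measured by microscopy in all four combinations of repression and PEP4 status. CMAC will define the vacuole, and background-corrected vacuolar and cytoplasmic intensities will be reported separately. Direct degradation predicts vacuolar accumulation in repressed pep4Δ cells.

2. Delivery will be assessed in repressed PEP4 cells, where protease-resistant GFP should persist in the lumen and run near 27 kDa. From immunoblots we will calculate F = free GFP / (free GFP + full-length fusion). F should increase on repression and decrease without Pep4. A tagged transporter undergoing endocytosis will verify detection.

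3. Modification will be examined by running each extract with and without phosphatase treatment. Loss of a phosphatase-sensitive shift in pep4Δ will suggest action upstream of degradation.

4. Cytometry histograms will be inspected for each independent culture, since a mean can conceal rescue confined to some cells.

5. MG132 activity will be verified on a known proteasome substrate. Repressed pep4Δ cells will undergo a cycloheximide chase, and continued decay will prompt blocking both pathways. Untreated levels will also be compared because cycloheximide activates TORC1.

We will conclude vacuolar degradation if rescue is accompanied by vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic recovery will be reported as a possibly indirect dependence on vacuolar proteases, with no site assigned. If only abundance measurements prove usable, the report will state that both direct and indirect explanations fit.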